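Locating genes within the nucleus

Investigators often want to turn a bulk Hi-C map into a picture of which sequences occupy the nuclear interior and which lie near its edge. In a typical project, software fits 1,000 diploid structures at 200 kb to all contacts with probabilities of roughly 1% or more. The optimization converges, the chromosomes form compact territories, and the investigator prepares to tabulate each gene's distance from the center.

The telling detail is the 1% floor. Most contacts between chromosomes fall beneath it, and in aggregate they govern nuclear arrangement. Models lacking them can satisfy their restraints and fold convincingly while misplacing genes.

A small relaxation to 0.008 is inadequate. Extend the interchromosomal limit, independently of the intrachromosomal one, to approximately 0.002. A contact then needs to occur in only two of the thousand structures to qualify. Admit progressively rarer contacts, iterating assignment and coordinate refinement to convergence each time. If radial profiles or compartment segregation vary more across the final limits than across replicate runs, the limit is still influencing them.

Because this recommendation rests on limited simulation without ligation noise, confirm positions using unfitted microscopy, TSA-seq or DamID. Sparse interchromosomal data benefit from combined lamin DamID and FISH restraints, and flat nuclei may need DamID regardless. Under other resolutions, population sizes or algorithms, find the appropriate limit by simulating a known population's map and testing which values recover its radial profiles in three reconstructions each.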